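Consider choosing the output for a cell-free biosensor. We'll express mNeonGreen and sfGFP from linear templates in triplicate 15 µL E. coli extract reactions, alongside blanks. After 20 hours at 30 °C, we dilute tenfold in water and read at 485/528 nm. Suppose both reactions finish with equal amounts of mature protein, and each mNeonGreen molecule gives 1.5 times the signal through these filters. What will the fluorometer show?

We will see about 1.5 times as much fluorescence from mNeonGreen as from sfGFP once we subtract the blanks. At these dilute concentrations, signal is proportional to the number of mature molecules multiplied by the signal from each, and we have equal numbers. We might wonder whether diluting in water shifts the pH enough to dim one protein, but the reactions carry over several millimolar buffer, which keeps them in the range where both fluoresce well. The tenfold dilution therefore reduces both signals equally and preserves the ratio. Our raw readings will give a slightly smaller ratio because both include extract background. For this endpoint measurement, we would choose mNeonGreen.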